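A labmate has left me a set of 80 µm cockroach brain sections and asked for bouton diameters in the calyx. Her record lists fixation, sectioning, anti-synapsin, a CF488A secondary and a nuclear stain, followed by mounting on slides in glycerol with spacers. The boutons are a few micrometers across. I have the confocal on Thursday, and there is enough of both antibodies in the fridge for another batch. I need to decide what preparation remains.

An immunostained section loses fluorescence when it is gelled and digested, and expansion then dilutes the surviving dye by the cube of the linear swelling factor. That is why expansion samples can be worth a second round of primary and secondary after proteinase K, which can leave more to bind than one might expect.

These sections, though, went straight from staining into glycerol on slides. They have met no gel or protease and have not been swollen, so their label has suffered none of those losses. Structures a few micrometers wide are also within ordinary confocal resolution. Unmounting them for four more days in antibody would risk damage for no evident benefit.

I will keep Thursday's booking and image them as they are. I will set the exposure below saturation, sample finely enough to outline each bouton, and make the usual check that staining is even through the depth I use. Diameters can come directly from the microscope's calibrated pixel size, with no expansion factor to apply.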